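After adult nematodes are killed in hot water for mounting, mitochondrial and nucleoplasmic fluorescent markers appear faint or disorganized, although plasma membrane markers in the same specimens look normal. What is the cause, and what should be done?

The heat is the likely cause. Fluorescent proteins themselves can survive brief heating, and markers anchored in the plasma or nuclear membrane generally keep their brightness and position. Mitochondrial (even inner membrane), nucleoplasmic, soluble cytoplasmic and peripheral membrane markers become dim or disorganized, possibly because organelles are damaged and unanchored proteins leak or aggregate. Those specimens won't recover, so prepare new ones without heat for these markers:

- Preferably, mount live adults on 2 to 5% agarose pads in 5 to 10 mM levamisole and image within 20 minutes. Avoid azide, which itself disrupts mitochondria.
- To avoid drugs, use 10% agarose pads with 0.1 µm polystyrene beads.
- If specimens must be dead, try 2 to 4% formaldehyde in PBS for 15 to 30 minutes, wash, and check the morphology against live animals.

Compare live and heated siblings at identical settings to confirm. If live ones also look abnormal, check for coverslip pressure, starvation or marker overexpression.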